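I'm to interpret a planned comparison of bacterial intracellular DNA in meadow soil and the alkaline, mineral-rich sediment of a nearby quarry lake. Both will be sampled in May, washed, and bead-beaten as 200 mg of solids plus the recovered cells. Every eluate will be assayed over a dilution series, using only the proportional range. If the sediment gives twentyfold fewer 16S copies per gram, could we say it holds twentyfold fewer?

PCR inhibition would be the usual objection, but using only proportional dilutions deals with that.

I'm less comfortable that each population gets lysed amid its own particles, so the thing being compared also affects the measurement. Grains may take up released DNA or screen cells from the beads. Whatever the cause, their cost can exceed the value of the cells stuck to them.

Keeping solids can raise recovery from soil and depress it badly in sediment, at just this load. The gap could thus be exaggerated, or even created, by extraction. I could claim only that less DNA was recovered.

To say more, I need to learn whether separating cells first improves the sediment yield, since labs disagree and few sediments have been examined. I'll add whole gram-positive and gram-negative cells, about 10^7 each, to replicates of both materials. Keeping buffers the same, I'll extract cell pellets, solids and mixtures, and compare native 16S yields too, because spikes probably detach too easily. Wherever the mixture trails the pellet, I'll lyse cells apart from solids, and report each matrix's recovery beside its count.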